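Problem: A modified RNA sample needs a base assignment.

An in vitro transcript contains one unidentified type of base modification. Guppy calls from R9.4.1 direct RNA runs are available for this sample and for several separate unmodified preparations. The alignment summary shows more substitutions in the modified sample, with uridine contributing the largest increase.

Treat the summary as inconclusive. Uridine is the most readily miscalled base here, and modified cytidine can also produce this pattern, even after overall background correction.

Score each adequately covered position as its modified error rate minus its own average control rate, defining error as mismatches / (matches + mismatches). Compare the base composition of the highest-scoring 5% with that of the lowest-scoring 5% and the complete transcript. Provisionally assign the base enriched in both comparisons. Because validation is sparse, confirm that the procedure correctly identifies a known modified standard.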